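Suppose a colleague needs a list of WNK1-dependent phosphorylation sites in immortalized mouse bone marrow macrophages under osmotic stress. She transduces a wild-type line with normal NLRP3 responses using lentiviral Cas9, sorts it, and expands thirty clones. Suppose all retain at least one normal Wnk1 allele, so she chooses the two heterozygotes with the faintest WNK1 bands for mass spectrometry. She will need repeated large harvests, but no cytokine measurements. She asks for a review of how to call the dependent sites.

The site list depends on having cells without WNK1, and these clones still make it. The remaining kinase may keep many targets phosphorylated, so an unchanged site could not be called independent of WNK1. No statistical threshold repairs that.

Picking more colonies from the same parent is a poor use of time. In these macrophages, editing followed by cloning fails to yield Wnk1 nulls as long as the NLRP3–ASC–caspase-1 pathway is intact. Pyroptosis is the likely reason, although a failure to expand has not been excluded. Because she needs a lasting supply of cells and has no use for the inflammasome, she should rebuild the line as follows.

1. She should obtain or make a parent lacking NLRP3, ASC or caspase-1. A RIPK1-deficient line will not serve.
2. She should deliver lentiviral Cas9 with Wnk1 exon 1 guides and a GFP marker, then sort for GFP. A parallel culture of the same parent should receive a control guide.
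3. She should isolate and screen 18 to 36 clones, expecting roughly one null for every five.
4. She should confirm disruption of every allele by sequencing, and loss of protein by immunoblot. WNK1 is large, and a 4–20% gradient gel transferred at 20 V for 16 hours at 4 °C works for it. A parental lane shows whether the transfer succeeded.
5. She should expand several independent nulls and controls, apply the osmotic stress, and look for phosphorylation changes shared across the nulls after allowing for protein abundance.

The controls must come from the deficient parent, or the comparison would mix the effect of losing WNK1 with that of losing the inflammasome. Her report should also state the background in which the sites were found.

She should postpone the mass spectrometry until she has confirmed nulls from the new parent.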